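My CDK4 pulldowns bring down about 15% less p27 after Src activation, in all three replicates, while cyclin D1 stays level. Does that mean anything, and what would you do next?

It may be real, but 15% is within ordinary IP western variation, and three drops out of three would happen by chance one time in eight. Level cyclin D1 is encouraging because it argues against uneven recovery.

My best bet is that total p27 has fallen slightly. Src phosphorylates p27 on Y74 and Y88, weakening its inhibition of CDK2 and promoting its degradation. Alternatively, p27 could be redistributing between complexes, or phosphorylation could be affecting antibody recognition. Check your existing inputs first, since a matching drop points to abundance. Then normalize p27 to recovered CDK4 and look at the confidence interval of the paired log ratios.

Next I'd measure phosphorylation and activity, because tyrosine-phosphorylated p27 can stay bound to cyclin D1 and CDK4 while allowing the kinase to work. A small binding change could therefore accompany a much larger functional one. Take samples at 0, 15, 60 and 240 minutes, with and without a Src inhibitor such as 1 µM saracatinib, and lyse with fresh 1 mM orthovanadate. Blot p27 IPs for phosphotyrosine and CDK4, and assay CDK4 IPs against recombinant Rb. Use fluorescent detection with a dilution series to confirm linearity.

If activity rises, compare wild-type p27 with Y74F/Y88F. If only total p27 falls, see whether four hours of MG132 prevents it. If neither changes, I wouldn't chase the 15%.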